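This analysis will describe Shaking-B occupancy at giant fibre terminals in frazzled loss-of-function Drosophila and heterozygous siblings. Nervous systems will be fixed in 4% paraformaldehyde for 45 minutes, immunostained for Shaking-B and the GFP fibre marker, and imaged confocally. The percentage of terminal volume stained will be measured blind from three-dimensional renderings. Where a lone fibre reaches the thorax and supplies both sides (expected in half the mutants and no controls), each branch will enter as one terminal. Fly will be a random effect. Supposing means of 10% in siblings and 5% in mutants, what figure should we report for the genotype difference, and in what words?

If the reported figure proved misleading despite good staining and blind measurement, the likeliest source would be the definition of a terminal. Half the mutants contribute two branches of one fibre, whereas every control contributes terminals from separate fibres. A lone fibre might spread its Shaking-B across both sides, lowering occupancy through anatomy alone.

That possibility can be sized. If mutants with two fibres retained 10% and lone fibres were diluted to 5%, the mutant mean would be about 7.5%. To reach 5% through lone fibres alone, their branches would need essentially no staining. Simple sharing is therefore unlikely to explain the whole difference. More fundamentally, the lone fibre is a consequence of the genotype, so it belongs in a description of mutant terminals. Excluding those flies would select the more normally wired mutants. Their inclusion would become a problem only for a claim that Frazzled controls Shaking-B independently of guidance.

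Two branches of one cell are also not independent observations. However, they belong to one fly, and the random effect accounts for that clustering. Any extra correlation within lone fibres would modestly affect the uncertainty, with little effect on the means, because either anatomy supplies two measurements per fly.

The figure to report is a reduction of 5 percentage points, equivalent to 50% of the sibling value, with the confidence interval from the mixed model. Suitable wording is: “Shaking-B immunostaining occupied a mean of 5% of giant fibre terminal volume in frazzled mutants and 10% in heterozygous siblings, a difference of 5 percentage points. In the half of mutants with a single fibre supplying both sides, each branch was counted as one terminal, and fly was modelled as a random effect.” This describes the fraction of volume stained, which need not equal the change in total protein.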